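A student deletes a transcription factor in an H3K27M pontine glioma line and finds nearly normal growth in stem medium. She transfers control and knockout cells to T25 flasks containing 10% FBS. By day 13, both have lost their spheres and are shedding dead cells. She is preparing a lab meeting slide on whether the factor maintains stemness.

Day 13 falls within the die-off, before spheres would usually return.

**Why is "no effect" premature?** Both genotypes flatten initially. Rare resistant control cells may later rebuild spheres, while knockouts may produce none.

**What should she measure?** She should continue serum through weeks four to five, return floating cells when feeding, and count re-emerged spheres. The comparison is informative only if controls regrow them.

**How should she harvest for expression analysis?** She should collect spheres and adherent cells separately, because adherent controls can silence the factor and look like knockouts.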